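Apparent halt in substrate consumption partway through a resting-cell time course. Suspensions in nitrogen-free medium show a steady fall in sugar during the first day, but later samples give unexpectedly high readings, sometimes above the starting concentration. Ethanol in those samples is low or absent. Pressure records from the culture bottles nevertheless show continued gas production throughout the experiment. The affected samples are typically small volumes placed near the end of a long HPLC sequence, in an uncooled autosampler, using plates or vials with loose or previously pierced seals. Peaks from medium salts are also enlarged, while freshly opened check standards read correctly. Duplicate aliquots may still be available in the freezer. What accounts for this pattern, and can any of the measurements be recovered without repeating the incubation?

The samples almost certainly evaporated in the autosampler. Water loss concentrates sugar and salts, while ethanol escapes. Continued gas production suggests that fermentation carried on, and the correct fresh standards argue against instrument drift. The sugar data are probably recoverable, but ethanol requires unexposed aliquots.

1. Run the frozen duplicates if you have them. Thaw them closed, mix well, and start with a few affected time points plus an unaffected one. Normal salt peaks, lower sugar and restored ethanol would confirm the explanation.
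2. Where there is no duplicate, use a well-resolved salt peak that the cells do not appreciably consume as an internal standard. Multiply the measured sugar by the salt area in an unaffected sample, then divide by the salt area in the affected one. For example, 30 mM sugar with a salt peak 1.5 times normal becomes 20 mM. Check against duplicates or a second salt peak, and report these as corrected estimates.
3. Treat the affected ethanol readings as missing, because the salt correction cannot account for volatile losses. Acetate and other volatile acids are also doubtful in acidified samples.

For the rerun, use fresh seals, well-filled vials or inserts, and a tray cooled to 4 to 10 °C, or load only a few hours' worth at a time. Randomize the order, and finish with a standard that has waited in the same type of vial, since freshly opened standards hide this problem.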